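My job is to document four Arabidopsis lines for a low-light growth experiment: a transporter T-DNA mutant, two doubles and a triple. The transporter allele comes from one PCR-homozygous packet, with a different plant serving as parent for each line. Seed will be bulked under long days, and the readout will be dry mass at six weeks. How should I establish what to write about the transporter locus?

One packet, four parents: I have four separate draws from a source known to be uniform by only one test. Anything that test misses could have sorted unevenly among the draws, and would then travel with the genotypes I mean to compare.

My PCR sees the insertion and the absence of the intact gene. It could give identical bands with dozens of neighbouring genes duplicated, and the bulking plants might look normal too. Any effect on mass in dim light, in either direction, would go down in my notebook as a genetic interaction.

So I can't sequence a representative. Relatives can differ by a large rearrangement next to the same T-DNA, probably through variation already in the packet. I'll log the founders, take long reads from the experimental generation of all four lines, and make four assemblies. Since a duplication could be longer than my reads, I'll also plot depth for several hundred kilobases each way against the genome median, looking for steps from 1 to 1.5 or 2, and locate any breakpoints with split reads. Any line I can't examine gets written up as "homozygous for the insertion, flanking structure undetermined".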